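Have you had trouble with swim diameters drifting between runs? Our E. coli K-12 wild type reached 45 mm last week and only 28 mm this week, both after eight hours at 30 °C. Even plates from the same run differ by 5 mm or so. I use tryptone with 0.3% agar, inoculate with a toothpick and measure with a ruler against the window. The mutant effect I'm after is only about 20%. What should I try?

Drift like this is common, and the likeliest cause is plate moisture, followed by temperature and inoculum. I'd standardise the plates and put wild type and mutant on every one, so that each mutant has its own control.

1. Pour exactly 25 ml from one well-mixed batch on a level bench. Weigh the agar carefully and avoid remelting, because small concentration changes matter at 0.3%. Keep the salt constant too.
2. Use plates at a fixed age, such as after one night lidded on the bench.
3. Prewarm them and incubate upright, unstacked, in a humid box. Put a thermometer beside them, since a couple of degrees changes the rate noticeably.
4. Replace the toothpick with 2 µl of culture at matched OD and growth phase, injected halfway into the agar.
5. Photograph against a dark background with side lighting and a scale, at three times before the halos meet. The slope of radius against time removes differences in lag.

Start with six plates on each of three days and compare the mutant-to-wild-type ratios, which should resolve 20%. Check growth rates too, as slower growth also shrinks halos.

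If the wild type still drifts, run old and fresh cultures on the same plate. K-12 readily acquires faster-swimming variants, so start each run from the frozen stock.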